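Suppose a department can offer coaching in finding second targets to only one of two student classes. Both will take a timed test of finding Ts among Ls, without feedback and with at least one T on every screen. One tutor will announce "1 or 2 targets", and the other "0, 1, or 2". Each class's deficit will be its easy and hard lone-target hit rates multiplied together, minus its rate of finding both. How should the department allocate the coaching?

This deficit grows when lone-target detection improves, even if pair detection stays level.

**1. Which class will probably look needier?**

The "1 or 2" class will. Searchers promised a target persist longer when empty-handed and find more lone targets, but complete pairs about as often.

**2. Would that justify coaching them?**

No. A larger score produced by a higher baseline does not show that they miss more pairs.

**3. What should the department do?**

Test both classes with identical wording, record it, and compare lone-target and pair accuracy separately before awarding the coaching.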